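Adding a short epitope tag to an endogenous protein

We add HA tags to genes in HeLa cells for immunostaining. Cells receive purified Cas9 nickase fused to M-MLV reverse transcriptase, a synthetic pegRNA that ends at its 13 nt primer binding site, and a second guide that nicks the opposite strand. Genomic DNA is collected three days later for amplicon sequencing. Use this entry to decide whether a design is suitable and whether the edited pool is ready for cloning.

1. Confirm the enzyme and the template's 3′ end, because they determine which design rules apply. Short binding sites are an accuracy concern when LINE-1 ORF2p copies a polyadenylated RNA. That enzyme favors poly(A) and accepts mismatched primers, so it can apparently begin on the tail and spoil the first-strand junction. Sites near 30 nt help in that setting. This protocol uses M-MLV reverse transcriptase and an untailed RNA, so ordinary prime editing practice applies.

2. Keep 13 nt as the starting length. It is usually enough to anneal to the nicked strand, and there is no tail competing for the primer.

3. Check that the tag is in frame and is followed by homology to the target. Where possible, have the edit disrupt the PAM or seed, which limits renicking of finished alleles.

4. Edit independent cultures and include an untreated control. The repeats show variability, and the control reveals PCR and sequencing background.

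5. Amplify a region spanning the tag and both nicks, with primers set well outside them. This lets each read report on the whole edit and retains nearby deletions.

6. Classify reads as exact edits, unedited sequence or byproducts, and divide each count by all quality-passing reads. Look for scaffold-derived bases and indels around the nicks, since both are familiar prime editing byproducts.

7. Adjust only if the results call for it. For low editing, vary the binding site by a few bases or change the homology length. For frequent indels, move or omit the second nick, because nicking both strands can create double-strand breaks.

8. Clone from the pool with the best balance of exact edits and byproducts. Sequence each retained clone and check the tagged protein's size by western blot, since staining alone does not establish the genotype.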